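Record from the glowing cells in a graft of human neurons, and you might pronounce the whole graft immature. But some cells transplanted into mouse brain shut off their fluorescent marker as they develop. The electrode never visits them, and they may be the most mature of all.

A similar haste can clear the immune cells called neutrophils of breaking down an implant. Removing most of them changes little, although blocking the oxidants that they and their relatives make preserves the material. Possibly the few left do the job. The mechanisms differ, but each verdict ignores cells beyond the tool's reach.

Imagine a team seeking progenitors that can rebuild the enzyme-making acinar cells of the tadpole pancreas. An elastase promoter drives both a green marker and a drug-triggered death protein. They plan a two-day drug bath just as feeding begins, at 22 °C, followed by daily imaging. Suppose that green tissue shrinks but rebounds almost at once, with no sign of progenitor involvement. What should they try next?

Like the graft's marker, the death protein may be absent from some cells, in this case because a young organ keeps producing cells that have yet to make it. Like the leftover neutrophils, these few could carry on the work, restoring the tissue and making progenitors seem irrelevant. A stronger bath would do nothing to them.

That remains a suspicion in tadpoles, but zebrafish give it weight. Their acinar tissue looks differentiated at five days old while still multiplying rapidly. Treatment at five to seven days leaves about 6%, probably immature escapers, and regrowth starts early. At seven to nine days, after proliferation falls, loss is virtually complete and recovery comes late, apparently from progenitors.

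The team should therefore try a later start. They can label dividing cells with EdU for 48 hours at successive stages, find where division slackens, and compare ablations before and after that point. If timing is the trouble, the later treatment should leave almost no dividing green cells in the first few days after washout.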